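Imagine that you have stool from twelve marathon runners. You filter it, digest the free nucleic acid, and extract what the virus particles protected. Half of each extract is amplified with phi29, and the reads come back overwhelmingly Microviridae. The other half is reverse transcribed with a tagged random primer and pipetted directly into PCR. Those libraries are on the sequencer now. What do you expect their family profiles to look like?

You should expect Microviridae again, at a similar or slightly greater share. Many of you reasoned that phi29 loves small single-stranded circles, and that the other reaction never makes a second strand. But follow what is in the tube.

This is sequence-independent single-primer amplification, or SISPA. Reverse transcriptase accepts DNA templates, and single-stranded genomes are open to priming when double-stranded ones are shut. Nobody removed the tagged primer, either. Multiply its concentration by the volume transferred and divide by the PCR volume. Five microliters at two micromolar into twenty-five gives up to 0.4 micromolar, enough to supply the second tag. That is a plausible, though untested, reason why these viruses amplify without a separate second-strand step.

So compare each runner's two libraries, but don't treat agreement as truth, because both methods may lean the same way. To test for an artifact, spike in known amounts of single- and double-stranded DNA and see whether their ratio shifts. Do that at your own bench, since the evidence is sparse and laboratories disagree.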